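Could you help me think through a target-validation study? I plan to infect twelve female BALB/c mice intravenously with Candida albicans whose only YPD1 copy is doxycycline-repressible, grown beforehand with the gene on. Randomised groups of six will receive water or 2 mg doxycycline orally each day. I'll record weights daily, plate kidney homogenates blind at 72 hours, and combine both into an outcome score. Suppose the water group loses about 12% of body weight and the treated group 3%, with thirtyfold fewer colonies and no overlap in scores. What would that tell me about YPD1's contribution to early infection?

Your groups differ in both YPD1 expression and doxycycline exposure, so it is worth sizing up the drug's own effect. Two milligrams in a 20 g mouse is about 100 mg/kg, giving plasma levels of roughly a few µg/mL. That is ample for these switches, whereas direct inhibition of Candida generally takes tens to hundreds of µg/mL. Doxycycline can also dampen inflammation and alter gut bacteria, which might shift weight somewhat, but neither is likely to cut kidney burden thirtyfold within three days of intravenous infection. A non-repressible strain given water or drug would confirm that.

The cells also arrive with Ypd1 protein, which should take several divisions, or roughly hours, to deplete. That is short against 72 hours, although initial kidney seeding will already have happened. Once depleted, cells may clump or filament as Hog1 becomes overactive, lowering colonies per unit of fungus. This could inflate the thirtyfold figure, but a plating artefact would not also protect the mice from weight loss.

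Your result would therefore be good evidence that continued YPD1 expression is needed for full virulence during the first three days in this model. It would not show that YPD1 is essential for viability or initial seeding, or that inhibiting it would clear an established infection.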